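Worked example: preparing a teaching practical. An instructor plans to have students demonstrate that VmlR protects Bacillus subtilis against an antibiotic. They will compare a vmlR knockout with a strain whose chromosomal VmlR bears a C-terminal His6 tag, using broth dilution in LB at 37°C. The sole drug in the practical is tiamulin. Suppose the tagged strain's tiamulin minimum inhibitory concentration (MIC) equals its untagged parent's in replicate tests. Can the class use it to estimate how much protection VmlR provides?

A snap verdict that the tagged strain must underestimate protection would be wrong here, and rebuilding it would waste the instructor's time.

Underestimation does occur with other drugs. The same tag reduces lincomycin resistance roughly fourfold and retapamulin resistance roughly eightfold, even though retapamulin belongs to tiamulin's class. A project using several antibiotics therefore needs parent, tagged and knockout MICs for each of them.

This practical uses tiamulin alone, and the tagged strain matches its parent on that very drug. No conclusion is being extended to an analogue, and there is no partial loss of resistance to follow up with transcript measurements.

Students should prepare replicated twofold dilutions extending from below the knockout's MIC to above the tagged strain's, include drug-free and uninoculated wells, and inoculate both strains equally. They then read the lowest concentration that prevents visible growth and divide the tagged strain's value by the knockout's. Use the strain as planned, and report that ratio as VmlR's protection against tiamulin under these conditions.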